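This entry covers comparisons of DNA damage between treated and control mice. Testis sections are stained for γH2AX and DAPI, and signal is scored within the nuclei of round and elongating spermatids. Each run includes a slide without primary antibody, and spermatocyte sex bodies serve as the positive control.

1. Add an acrosome marker, such as peanut agglutinin. Anti-γH2AX may cross-react with the acrosome, which hugs the nucleus and could inflate scores. Neither routine control reveals this.
2. Check each stage of normal testis in single confocal planes, because the cross-reaction is unconfirmed and labs disagree about round spermatids.
3. At stages showing overlap, subtract the acrosome mask, dilated by measured optical blur, from the DAPI mask. Elsewhere, score whole nuclei, since masking would only discard chromatin.
4. Compare matched steps, because elongating spermatids carry genuine γH2AX at roughly steps 9–12.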